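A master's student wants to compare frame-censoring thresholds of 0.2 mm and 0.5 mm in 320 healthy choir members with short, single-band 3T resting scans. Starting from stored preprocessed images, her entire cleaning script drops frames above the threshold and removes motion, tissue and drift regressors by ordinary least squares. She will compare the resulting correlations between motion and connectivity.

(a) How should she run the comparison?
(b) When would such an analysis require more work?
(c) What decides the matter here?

(a) She should process the cohort once per threshold and correlate each edge with mean framewise displacement across participants.

(b) More is needed with ICA-AROMA, whose components differ between random starts, changing cohort motion metrics in scans like these. DiCER widens that variation. Such pipelines call for about ten complete runs, summarised by mean and range.

(c) Her script contains neither ICA nor DiCER. Thresholding and least squares return the same answer whenever the input is the same, so she should compare the two single-run results directly.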